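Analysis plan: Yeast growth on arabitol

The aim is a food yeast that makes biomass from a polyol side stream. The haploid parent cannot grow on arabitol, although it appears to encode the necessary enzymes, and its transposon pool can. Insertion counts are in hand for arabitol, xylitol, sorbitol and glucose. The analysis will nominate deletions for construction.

We will nominate a repressor pair, since even a poor grower scores highly among nongrowers, and single insertions cannot test combinations. Partners for the leading repressor must have arabitol fitness (normalized log2 enrichment) above 1 and t above 4. We will favor strong enrichment on other polyols but not glucose, and nearby or homolog-predicted targets supplying complementary steps. Both singles and the double will be built together, because the partner may show no effect alone. As precedent is slight, replicated growth curves against the parent will decide, with ties going to a single.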